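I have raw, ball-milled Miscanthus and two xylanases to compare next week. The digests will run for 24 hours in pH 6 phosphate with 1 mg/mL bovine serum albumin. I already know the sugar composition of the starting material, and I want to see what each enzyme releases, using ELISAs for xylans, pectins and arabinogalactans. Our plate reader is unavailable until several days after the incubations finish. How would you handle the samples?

Most people would reach for the heat block and give every tube five minutes at 95 °C. With raw grass, that can cost you a large part of the soluble arabinogalactan and rhamnogalacturonan-I signal. These glycans leach out even without enzyme, and identically heated controls would never reveal their disappearance. They probably precipitate because they are joined to protein, in which case spinning before heating will not save them.

When you set up, include blanks containing enzyme alone, replicate tubes of grass without enzyme, and an extra set of those grass controls to heat.

At 24 hours, bury the digests and all other unheated tubes in ice for 5 minutes. Pellet the solids at 4 °C and 4,000 × g for 15 minutes, and push the cold supernatant through a low-binding 0.2 µm filter. Snap-freeze it in single-use volumes and store them at −80 °C. Lyophilize if you need more concentrated samples.

Determine total sugar on a spare, then thaw the others on ice when you are ready to coat. Use a shared dilution for your question about release. If you also want composition, dry down 300 ng of glucose equivalents in each well.

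Examine the heated and unheated controls one antibody group at a time, and regard heat as safe only where differences fall within replicate variation. The evidence is qualitative, so you cannot calculate your way back from a loss. Your albumin may add to it, and the warning applies much less to residues or ammonia-pretreated grass.

You must also test for digestion during drying. Supplement a clarified control with a little soluble xylan, and plate it with and without each enzyme, added just beforehand. Should the signal fall, use heat-inactivated aliquots for xylan and unheated aliquots for pectins and arabinogalactans. Verify hydrolysis by mass spectrometry or reducing sugars, because the better enzyme may make fragments too short to stick.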